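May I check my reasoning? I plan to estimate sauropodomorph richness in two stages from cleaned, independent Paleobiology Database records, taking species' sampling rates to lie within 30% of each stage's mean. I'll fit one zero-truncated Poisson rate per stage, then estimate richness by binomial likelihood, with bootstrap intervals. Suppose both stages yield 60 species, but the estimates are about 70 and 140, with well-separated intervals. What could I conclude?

Let's work back from the estimates. Finding 60 of 70 species means about 86% detection, or roughly 1.9 records per species. Finding 60 of 140 means 43% detection, or roughly 0.56 records per species. Equal counts therefore hide quite different sampling.

The step that could do more than we intend is imposing one shared rate. Easily sampled species are overrepresented among those found, so we overestimate detection and underestimate richness. But rates within 30% of the mean have a coefficient of variation of at most 0.3, or about 0.17 if evenly spread. The bias scales roughly with its square, giving a few percent and at worst about 8%. It also points downwards in both stages, and adds little to the uncertainty. To erase a twofold gap, we'd need far greater heterogeneity than you've allowed.

Your reasoning therefore holds under those assumptions. We can conclude that the second stage held more sauropodomorph species, with a best estimate of about twice as many, and that poorer sampling concealed the difference. We should bootstrap the ratio, refitting the rates each time, since 140 is the less precise estimate. The conclusion concerns total richness over each stage in the regions and habitats sampled, rather than the number of species alive at once.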